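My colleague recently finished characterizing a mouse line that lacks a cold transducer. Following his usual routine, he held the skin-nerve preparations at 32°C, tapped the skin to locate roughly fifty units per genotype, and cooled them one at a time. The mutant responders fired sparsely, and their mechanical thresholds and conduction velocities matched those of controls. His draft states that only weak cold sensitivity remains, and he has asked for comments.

The percentage of responders is worth keeping, and it should continue to come from this sample alone. The claim that only weak sensitivity remains is premature. By the 3/n rule, fifty units can overlook a class comprising around 6% of fibers, and those could be the most active in the cold. They could also be mechanically ordinary, so the match with controls does not exclude them.

The essential revision is an independent ice search in each genotype. He should warm the bath to 33–35°C, as 32°C may mask the most sensitive fibers, and increase the flow. For every filament showing C-fiber activity, he should guide an ice cube slowly just clear of the corium and look for brisk firing that ends soon after removal. Each hit needs ring isolation, single-unit confirmation, rewarming, a 60-second cooling to about 7°C and a mechanical test.

I would ask for at least 100 mutant filaments, comparable effort in controls, and hits reported over all filaments examined. Because ice favors strong firing, he should display the samples separately, testing both from one baseline.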